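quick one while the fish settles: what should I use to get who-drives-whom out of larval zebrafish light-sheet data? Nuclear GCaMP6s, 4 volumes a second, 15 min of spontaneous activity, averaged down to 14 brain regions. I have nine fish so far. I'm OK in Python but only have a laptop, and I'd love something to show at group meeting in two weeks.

I'd use conditional Granger causality, fitted per fish with VAR in statsmodels. Your 3,600 time points are enough for 14 regions, and each fit takes seconds on a laptop.

Use unsmoothed ΔF/F, remove slow drift, regress out motion and z-score. Exclude struggles, without fitting across the gaps. Choose one order for all fish by BIC, searching 1 to 8 lags, and check residual autocorrelation. Compare each edge with a few hundred circular shifts of its source trace, each at least 30 seconds. Then test the excess over that baseline across fish, controlling the false discovery rate over the 182 edges.

Nuclear GCaMP6s takes seconds to decay, so arrows mean "helps predict" and won't resolve synaptic order. Cleaner or faster regions can look like drivers, so check whether outflow tracks signal-to-noise and whether net directions flip when you reverse time. Check plane order too, because offsets of up to 250 ms within a volume can fake a lead.

For group meeting, get one fish working this week, then show the group's mean matrix and a diagram of edges found in at least six of nine. If everything connects, see what survives adding global activity from outside your regions as a covariate. If it stays dense, nonlinear coupling may be creating false edges. That doesn't happen in every system, so check one fish with a nonlinear measure such as partial mutual information on mixed embedding (PMIME), and treat the Granger map as provisional if it's much denser. If directions are inconsistent, partial correlation still gives you a useful undirected network.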